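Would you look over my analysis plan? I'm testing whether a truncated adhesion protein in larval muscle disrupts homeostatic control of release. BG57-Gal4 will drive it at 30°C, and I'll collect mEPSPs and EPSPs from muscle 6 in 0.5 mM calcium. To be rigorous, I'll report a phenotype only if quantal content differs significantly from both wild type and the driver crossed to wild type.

Your two controls won't agree. At 30°C, BG57 larvae have roughly 50% higher quantal content than wild type, with minis 35–40% smaller. A junction that fails to compensate can match wild-type quantal content even with an EPSP under half normal, and your rule would reject it.

Test against the driver cross, using wild type to measure the offset. Inspect both amplitudes: driver-sized minis with lower quantal content could mean lost compensation or reduced baseline release. Repeat any failure at 25°C with expression verified, remembering that recovery could reflect either less heat or less protein.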